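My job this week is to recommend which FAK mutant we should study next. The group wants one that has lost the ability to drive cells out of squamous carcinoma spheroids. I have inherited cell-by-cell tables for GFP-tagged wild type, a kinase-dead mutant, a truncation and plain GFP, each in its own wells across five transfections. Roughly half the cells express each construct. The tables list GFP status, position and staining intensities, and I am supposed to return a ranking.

Most people would start by dividing the detachment rate of green cells by that of nongreen cells for each construct. I can see how that could turn my ranking upside down. Nongreen cells share junctions, matrix and medium with expressing cells, and with FAK they can account for most of the escape. A fully active construct could then score below one, while an inactive mutant scored near one and seemed the stronger driver. Dividing by the plain GFP ratio would leave that error in place.

I will instead measure every construct against the separate GFP spheroids.

1. I will check that spheroid size and the percentage of green cells match, since a poorly delivered mutant could pass for an inactive one.
2. For each construct and transfection, I will calculate D, detached cells divided by counted cells, for all cells, green cells and nongreen cells.
3. I will rank on D(all, construct) − D(all, GFP). This number carries the recommendation.
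4. I will calculate D(green, construct) − D(green, GFP) and D(nongreen, construct) − D(nongreen, GFP) to see where each response lies. The green difference includes whatever those cells receive from their neighbors.
5. I will repeat the contrasts for junctional E-cadherin, vimentin and N-cadherin wherever they were imaged identically, keeping interior, edge and detached cells apart.
6. I will put confidence intervals on the contrasts using the five transfections, and compare each mutant's overall effect directly with that of wild type.

The mutant we want stays close to plain GFP overall and in both subsets, while wild type clearly exceeds it. One that still sends nongreen cells out has kept its activity.

The idea that FAK acts on neighbors rests mostly on qualitative imaging, and its mechanism is unknown. Before assigning that role to a domain, I will ask for labeled, never-transfected cells to be mixed with each transfectant and scored, because our nongreen cells may have lost their plasmid.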